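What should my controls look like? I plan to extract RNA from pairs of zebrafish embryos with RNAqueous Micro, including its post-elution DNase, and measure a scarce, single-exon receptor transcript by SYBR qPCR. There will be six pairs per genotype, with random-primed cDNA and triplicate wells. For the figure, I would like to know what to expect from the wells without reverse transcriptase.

Best answer: Your assay cannot tell its target from a contaminant, and you are relying on one cleanup step to separate them. Whatever such a step misses gets counted as signal, and matters most when the real signal is small.

Here the receptor's gene gives the same product as its cDNA. Leftover genomic DNA would overstate expression and could shrink a real difference between genotypes.

Expect that those wells may amplify. With two embryos, the RNAqueous DNase leaves DNA behind, and some survives even a second digest, whereas the gDNA Eliminator column in RNeasy Plus Micro leaves only traces unaided. Nobody has established why, and the evidence is limited to these two kits.

I would switch to RNeasy Plus Micro. Then run 2 ng of RNA without reverse transcription against both an ordinary gene, using primers that amplify genomic DNA, and a multicopy repeat, which picks up residue that the gene misses. Include no-template wells. A weak repeat signal alone means trace DNA, and further digestion is optional. If the gene also amplifies, treat with a heat-labile double-strand-specific DNase and test again.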